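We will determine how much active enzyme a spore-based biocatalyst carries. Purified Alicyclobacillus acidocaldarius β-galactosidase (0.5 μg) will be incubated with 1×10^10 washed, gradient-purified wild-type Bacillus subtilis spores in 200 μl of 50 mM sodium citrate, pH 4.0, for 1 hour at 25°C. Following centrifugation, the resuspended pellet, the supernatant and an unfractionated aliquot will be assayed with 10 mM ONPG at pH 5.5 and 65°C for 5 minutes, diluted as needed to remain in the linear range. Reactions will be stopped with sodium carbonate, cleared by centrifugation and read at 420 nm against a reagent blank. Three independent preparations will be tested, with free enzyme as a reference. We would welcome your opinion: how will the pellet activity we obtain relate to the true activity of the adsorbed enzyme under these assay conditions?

My first thought is that a reagent blank would not correct for ONPG cleavage by the spores themselves, and 10^10 spores is a lot beside 0.5 μg of enzyme. B. subtilis does have β-galactosidase genes, but they are poorly expressed under ordinary conditions, and washing and gradient purification remove most mother-cell material. Any remaining mesophilic enzyme would then face an hour at pH 4 and an assay at 65°C, conditions that suit the thermophilic enzyme far better. To matter, it would have to supply several percent of the signal, and I expect much less. A spore-only tube would confirm that cheaply.

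Next I wonder whether the particles could hide activity by restricting substrate access or interfering with the reading. ONPG is small, plentiful at 10 mM, and has only micrometre distances to diffuse. With roughly a few hundred enzyme molecules per spore, local depletion should be negligible. Carbonate converts the product to its soluble yellow anion, and centrifugation removes the scattering spores.

Finally, I consider free enzyme in the liquid trapped within the pellet. If roughly 10 μl of the 200 μl remains, it carries about 5% of the unbound activity, which matters only if adsorption is poor.

I therefore expect the pellet activity to be a good measure of the adsorbed enzyme's true activity under these conditions, with pellet plus supernatant approximately matching the unfractionated aliquot. Any difference between that total and the free-enzyme reference would most likely reflect a real change in activity or stability on the spores.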